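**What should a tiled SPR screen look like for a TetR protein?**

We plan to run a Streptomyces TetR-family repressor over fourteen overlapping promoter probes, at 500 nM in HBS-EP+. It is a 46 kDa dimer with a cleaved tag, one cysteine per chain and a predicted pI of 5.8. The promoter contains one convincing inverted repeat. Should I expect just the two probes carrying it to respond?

**Best answer**

Possibly, but you have a protein with a linkable side chain, in a buffer that does nothing to keep it free, on an instrument that reports mass. When binding units join together, each contact with the surface can bring extra material along, and even casual contacts may look impressive.

Your cysteine could form a disulfide with one on another dimer, since HBS-EP+ has no reductant. The error would be upward. The other twelve probes might respond too, and you would dismiss a real operator or decide that the repressor coats the promoter.

For a TetR protein this is only a suspicion, resting on thin evidence from the MarR family. There, one cysteine per monomer can be enough for oxidized protein to respond strongly on every tile, probably as disulfide-linked multimers, with specific sites emerging only on reduction.

I would put fresh 1 mM DTT in both running and dilution buffers from the first screen, and try 10, 100 and 1,000 nM with an unrelated probe included. To check the suspicion, compare reduced, untreated and peroxide-treated protein by nonreducing SDS-PAGE or mass photometry. Linked protein should appear as larger species that reductant removes. If all fourteen probes respond, pre-reduce the stock and repeat before trying dilution, salt or competitor.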